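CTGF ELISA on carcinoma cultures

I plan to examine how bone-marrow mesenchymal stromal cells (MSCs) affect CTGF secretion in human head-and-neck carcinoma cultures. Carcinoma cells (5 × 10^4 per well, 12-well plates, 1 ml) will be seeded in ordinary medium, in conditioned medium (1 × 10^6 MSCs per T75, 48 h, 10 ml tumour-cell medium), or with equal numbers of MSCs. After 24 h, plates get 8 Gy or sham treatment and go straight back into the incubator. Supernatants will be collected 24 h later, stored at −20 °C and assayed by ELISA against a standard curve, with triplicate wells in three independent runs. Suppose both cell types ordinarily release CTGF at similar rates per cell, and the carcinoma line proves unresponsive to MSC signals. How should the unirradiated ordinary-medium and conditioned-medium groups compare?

Let's follow the CTGF from the flask. We have 100,000 MSCs per ml secreting for 48 hours, and that medium goes into the wells undiluted. There, 50,000 carcinoma cells per ml secrete for another 48 hours. If we call the carcinoma contribution one unit, the conditioned medium arrives with about two. We never change the medium, and the ELISA cannot tell which cell made the protein.

Could the imported CTGF disappear first? Some may bind to plastic or matrix, be taken up or be cleaved, but newly secreted CTGF faces those losses too. Even if half the imported protein vanished, we would still have two units against one. We would need roughly 90% loss to bring the groups within 20%. Cell growth and partly spent medium could also shift the ratio, but are unlikely to erase that head start.

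So we should expect the conditioned-medium group to read higher, roughly threefold if CTGF is stable and nearer twofold with substantial loss, without any tumour response. To test for induction, we should incubate the same conditioned medium without cells for 48 hours and subtract its signal, checking carcinoma CTGF mRNA or secretion into fresh medium after washing.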